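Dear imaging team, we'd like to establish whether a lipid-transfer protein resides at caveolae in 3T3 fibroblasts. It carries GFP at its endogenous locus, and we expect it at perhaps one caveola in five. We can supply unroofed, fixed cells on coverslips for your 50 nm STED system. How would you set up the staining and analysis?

Dear colleagues,

Overexpression is the usual worry, but your endogenous tag takes care of that.

My concern is assigning an address from a measurement that also takes in the surroundings. Anything lodged just outside then gets recorded as inside. Culturing a ground-up lymph node, for instance, overstates bacterial entry into its immune tissue, because the capsule and attached vessels go in too.

Your equivalent of those vessels is the clathrin coats that frequently border caveolae. With only two colours, protein on their rims could persuade you that it is caveolar. It could even outscore randomized positions and a uniform membrane control, since neither preserves that arrangement.

Please add mouse anti-clathrin heavy chain with Alexa488 to the same coverslips as rabbit anti-caveolin1 with Alexa594 and an Atto647N anti-GFP nanobody. One in five is plausible for either a true partner or a clathrin protein, so we'll score caveolae one by one. We'll separate those within about 100 nm of a clathrin edge from the rest, trying several cutoffs because this split isn't validated. A true partner should remain on the distant ones. Overlap found only beside clathrin should be reported as unproven.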